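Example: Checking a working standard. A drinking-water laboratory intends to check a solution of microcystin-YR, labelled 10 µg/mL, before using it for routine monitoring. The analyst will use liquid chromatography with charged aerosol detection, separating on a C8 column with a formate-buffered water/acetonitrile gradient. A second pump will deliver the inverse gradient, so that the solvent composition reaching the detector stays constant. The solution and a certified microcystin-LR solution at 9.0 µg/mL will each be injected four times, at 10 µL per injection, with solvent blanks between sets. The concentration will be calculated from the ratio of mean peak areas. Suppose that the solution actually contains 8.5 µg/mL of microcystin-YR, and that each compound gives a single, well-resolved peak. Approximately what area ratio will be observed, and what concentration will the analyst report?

The YR-to-LR area ratio will be about 0.94, and the analyst will report about 8.5 µg/mL, which is 15% below the label.

The injections deliver 85 ng of microcystin-YR and 90 ng of microcystin-LR. Calibrating one compound against another requires that they give nearly the same response per nanogram, and here they should. A charged aerosol detector responds to the mass of non-volatile material, largely regardless of structure. Both compounds are non-volatile cyclic peptides differing in only one residue, and the tyrosine in YR adds no special signal in this detector. Their different retention times could expose them to different nebulisation efficiencies, but the inverse gradient removes that effect. The detector's slight nonlinearity is negligible for amounts only about 6% apart.

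The expected ratio is therefore 85/90 = 0.94, and the calculated concentration is 0.944 × 9.0 = 8.5 µg/mL. Ordinary measurement error of a few percent would not hide the shortfall, so the laboratory should assign the measured value to the solution or replace it.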